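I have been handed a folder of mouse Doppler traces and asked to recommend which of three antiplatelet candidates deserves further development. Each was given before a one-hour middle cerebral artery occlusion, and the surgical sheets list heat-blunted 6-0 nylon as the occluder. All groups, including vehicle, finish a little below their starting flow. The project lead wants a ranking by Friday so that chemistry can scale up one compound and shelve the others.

I cannot rank rescue when vehicle mice barely need rescuing. Pulling out bare nylon reopens the artery, so these traces could make me discard a good compound. I will request a rerun with blunted filaments dipped repeatedly in 1 mg/ml fibrillar collagen and air-dried, carrying about 5 µg apiece. The resulting platelet activation should hold control flow near a third of baseline and let the candidates separate. Because the technique is barely validated, I first want vehicle animals to show persistently lower flow than with equally thick bare filaments. The scale-up decision should wait for the rerun.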